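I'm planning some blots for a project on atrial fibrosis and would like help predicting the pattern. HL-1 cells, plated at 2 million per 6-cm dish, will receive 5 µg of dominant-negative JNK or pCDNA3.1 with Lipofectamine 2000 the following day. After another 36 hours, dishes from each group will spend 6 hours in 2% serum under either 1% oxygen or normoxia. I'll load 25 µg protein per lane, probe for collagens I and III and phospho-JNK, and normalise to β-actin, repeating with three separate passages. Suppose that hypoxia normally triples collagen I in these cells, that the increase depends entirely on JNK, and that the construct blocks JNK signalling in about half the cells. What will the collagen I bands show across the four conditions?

Each lane pools the whole dish, so the band will average cells in which JNK is blocked with cells in which it still works. Under hypoxia, the blocked half should stay at their baseline of 1 while the other half rise to 3, giving (0.5 × 1) + (0.5 × 3) = 2.

That assumes the two halves contribute similar amounts of protein and respond independently. Blocking JNK could alter survival, but six hours of hypoxia is unlikely to shift the proportions much, and even a 60:40 split would only move the result to 1.8 or 2.2. Responding cells could also signal to their neighbours through TGF-β, but if the increase depends entirely on JNK, there is little reason to expect much rescue of the blocked cells in that time.

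Collagen is also secreted, so a lysate misses whatever has entered the medium and will largely show cell-associated procollagen. This would matter if your threefold figure described secreted collagen. Taking it as the increase in the cells, that loss is already accounted for, and you just need to quantify the same band throughout.

Relative to β-actin, with normoxic pCDNA3.1 set to 1, expect about 3 for hypoxic pCDNA3.1, about 1 for normoxic dominant-negative JNK (assuming basal collagen does not need JNK), and about 2 for hypoxic dominant-negative JNK. The construct will therefore make the hypoxic band about a third weaker, removing half of the induced increase. This partial suppression is what complete JNK dependence looks like when half the cells are blocked, so the remainder would not be evidence of a second pathway. Phospho-JNK need not fall in parallel, because the construct can block signalling to substrates while endogenous JNK is still phosphorylated.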